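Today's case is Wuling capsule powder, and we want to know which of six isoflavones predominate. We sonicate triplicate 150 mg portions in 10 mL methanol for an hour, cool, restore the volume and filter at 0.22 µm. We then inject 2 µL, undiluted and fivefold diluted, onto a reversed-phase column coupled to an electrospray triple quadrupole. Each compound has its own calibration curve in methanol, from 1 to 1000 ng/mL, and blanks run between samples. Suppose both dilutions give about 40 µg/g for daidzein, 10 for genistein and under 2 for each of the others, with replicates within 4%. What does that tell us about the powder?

Your figures correspond to about 600 ng/mL daidzein and 150 ng/mL genistein in the extract, or 120 and 30 after dilution, all within the calibration range. The others are below 30 ng/mL undiluted. Co-extracted material could suppress ionisation relative to the methanol standards, but substantial suppression should ease on fivefold dilution and raise the corrected result. Your agreement between dilutions makes that an unlikely source of serious error.

If the ranking were wrong despite these checks, the fault would most likely lie before dilution, since reproducible losses during extraction or filtration would escape the replicates and blanks too. However, genistein would need a recovery four times poorer than daidzein's to draw level, and a minor compound would need one over five times poorer than genistein's to take second place. That is unlikely for related, fairly stable compounds sonicated for an hour in about 67 mL of methanol per gram. They are far below their solubility limits, and methanol discourages adsorption to the filter. Modest losses could lower the absolute figures without changing the order.

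You can conclude that daidzein predominates among the six isoflavones in this powder, at about 40 µg/g, followed by genistein at about 10 µg/g. Together they make up more than 85% of the measured total. Report these as methanol-extractable contents of the compounds assayed in this batch. A spike before extraction and a second extraction of the residue would support a claim about absolute content, but the ranking stands as it is.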